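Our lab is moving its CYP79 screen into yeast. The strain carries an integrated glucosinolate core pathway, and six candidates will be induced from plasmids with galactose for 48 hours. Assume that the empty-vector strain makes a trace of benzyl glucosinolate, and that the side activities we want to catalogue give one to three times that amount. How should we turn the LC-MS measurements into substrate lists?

The delicate part is that your small signals and your background are made by the same machinery. Two inputs to a shared process needn't add up, since introducing one may reduce what the other yields.

In Nicotiana benthamiana, a highly active CYP79 can abolish the background of a glucosinolate that it doesn't itself produce, possibly through competition. Whether yeast behaves this way is only a suspicion. If it does, the empty vector will overstate the cells' share in your candidate cultures, and deducting it will make the enzymes look more selective than they are.

Don't treat the empty vector as a fixed blank until you have tested it. Include an active CYP79 that doesn't use phenylalanine, such as CYP79D2, with the same strain, vector and induction, and confirm that it makes its own products. Measure every product in both controls. A drop in benzyl glucosinolate would show that the background moves, although this second control isn't a substitute blank, as weaker enzymes may suppress less.

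Publish unsubtracted values with both controls and the detection limits. List a substrate as supported when its product significantly exceeds the empty vector, and as unresolved when the two match, since the enzyme could have made all of it. Head each list with the core pathway used, and try both the aliphatic and aromatic sets before ranking or excluding substrates.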